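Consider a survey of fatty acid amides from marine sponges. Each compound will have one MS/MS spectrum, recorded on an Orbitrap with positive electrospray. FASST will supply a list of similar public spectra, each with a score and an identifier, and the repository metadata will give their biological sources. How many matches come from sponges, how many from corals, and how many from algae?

Most people would first group the returned rows by source and count them. To see what that measures, follow how a row comes about.

A laboratory deposits a raw spectrum. The fast search scores it against the query and returns a row if that score clears the cutoff. The row count, N, therefore measures what the search accepted. Passing on the raw spectra is a further condition, and for acyl amides recorded this way, most hits fail it at a cosine of 0.7. The cause is unknown. Roughly one in twelve can be expected to pass, but that figure has little evidence behind it, so the actual share must be measured.

First, run the search with 0.02 Da precursor and fragment tolerances, and save the universal spectrum identifiers of each query and hit.

Second, use those identifiers to request each pair's raw cosine from the GNPS spectrum resolver. Leave the settings unchanged so that the comparison is fair.

Third, divide the rows into three groups. Let P be the number with a raw cosine above 0.7 and at least three matched ions, L the number scored but falling short, and U the number that could not be retrieved. Then N = P + L + U. Since U says nothing about similarity, survival among scored hits is P / (P + L).

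Fourth, join the passing rows to their metadata and count by source.

Fifth, work out survival for each compound and each source. Scaling N by one factor would work only if survival were the same throughout, which cannot be assumed.

It follows that P counts raw-spectrum matches, and these are still putative. Isomers can pass, and rejected hits may be correct, so key identifications need standards run under identical conditions. Report N, P and U for sponges, corals and algae, note whether their order changes, and answer the question with P.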